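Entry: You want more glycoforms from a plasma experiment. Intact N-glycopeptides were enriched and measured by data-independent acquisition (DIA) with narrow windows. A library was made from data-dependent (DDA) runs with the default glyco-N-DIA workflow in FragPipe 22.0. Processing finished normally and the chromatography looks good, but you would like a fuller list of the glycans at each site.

Most people first add DDA runs or enlarge the glycan list. Neither completes the library, because its export step discards glycans without UniMod identifiers, potentially almost half your identifications. Confirm this by dividing the unique peptide-glycan pairs exported by those identified. For depth, search the DIA files directly in Byonic, deriving precursor mass and charge from MS1, at a 1% false discovery rate. Expect roughly a quarter as many matches through DIA-Umpire, and hardly any from MSFragger treating DIA as DDA. Supporting evidence is limited, so verify important glycans through their Y ions.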